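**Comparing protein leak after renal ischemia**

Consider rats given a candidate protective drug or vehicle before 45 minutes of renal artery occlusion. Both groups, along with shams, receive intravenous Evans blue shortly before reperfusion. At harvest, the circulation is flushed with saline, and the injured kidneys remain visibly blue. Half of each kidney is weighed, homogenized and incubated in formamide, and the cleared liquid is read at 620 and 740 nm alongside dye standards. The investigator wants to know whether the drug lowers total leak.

Evans blue can understate leak when it is scored by brightfield in thin paraffin sections. There, escaped dye may be invisible although blood in vessels stays blue, and locating the protein calls for albumin immunostaining. Here, the dye is extracted from bulk tissue and measured in solution. The measurement involves neither paraffin processing nor a light path of a few micrometers, so the ordinary calculation is appropriate.

First correct the absorbance at 620 nm for background, using the 740 nm reading and the correction established for the assay. Convert it to concentration with standards prepared in formamide, diluting any sample above the linear range. Then calculate the tissue content:

Dye content (µg/g) = concentration (µg/mL) × dilution factor × extract volume (mL) / tissue mass (g).

Compare drug with vehicle, treating each animal as one observation and using shams as the baseline. Keep dose, circulation time and flushing consistent, because dye left in vessels also enters the extract. With comparable dye delivery and washout, lower content in treated kidneys supports reduced leak.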